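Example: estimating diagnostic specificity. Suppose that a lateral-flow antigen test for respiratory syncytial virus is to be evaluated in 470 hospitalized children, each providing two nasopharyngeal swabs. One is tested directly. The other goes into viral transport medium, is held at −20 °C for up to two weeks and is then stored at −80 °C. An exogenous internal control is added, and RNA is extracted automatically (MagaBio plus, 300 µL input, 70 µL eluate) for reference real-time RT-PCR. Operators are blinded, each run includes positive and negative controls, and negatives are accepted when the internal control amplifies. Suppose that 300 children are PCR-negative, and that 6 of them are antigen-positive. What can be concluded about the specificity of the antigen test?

Your estimate depends on whether those six children were really uninfected, since a missed infection would turn a correct antigen result into an apparent false positive. Failed extraction could do that, but your internal control goes in beforehand and must amplify, so substantial extraction failure or inhibition would be caught.

That control cannot reveal RNA lost during earlier storage, or a poorly collected swab. Holding at −20 °C is not ideal for RSV, but it harms infectivity much more than detection of a short PCR target. Antigen-positive children also generally carry viral loads roughly a hundred to a thousand times or more above the PCR detection limit. Two weeks frozen, or ordinary variation between paired swabs, is unlikely to erase that margin. An occasional failed swab remains possible, but reclassifying one child would move the estimate by only about 0.3 percentage points.

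You can reasonably report a specificity of 294/300, or 98.0%, with an exact 95% confidence interval of about 95.7–99.3%, relative to RT-PCR in these hospitalized children. Count the six as false positives, since nothing described suggests that the reference method materially understates specificity.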